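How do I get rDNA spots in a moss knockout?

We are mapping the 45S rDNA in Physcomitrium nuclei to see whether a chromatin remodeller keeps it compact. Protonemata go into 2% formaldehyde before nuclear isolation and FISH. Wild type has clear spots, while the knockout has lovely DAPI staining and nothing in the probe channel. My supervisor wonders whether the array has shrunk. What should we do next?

Try less formaldehyde before inferring shrinkage. Fixation that suits wild type can hide even a highly repeated target in a mutant. Fix both strains side by side at 0.1%, 0.3% and 1%, changing nothing else. Adopt a single level at which both retain intact nuclei and show signal at similarly high rates, counting dim clouds too. Also probe knockout spreads fixed in 3:1 ethanol and acetic acid, where a signal would implicate your nuclear preparation. Support for 0.1% is thin and comes from liverwort, which is why moss needs the series.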